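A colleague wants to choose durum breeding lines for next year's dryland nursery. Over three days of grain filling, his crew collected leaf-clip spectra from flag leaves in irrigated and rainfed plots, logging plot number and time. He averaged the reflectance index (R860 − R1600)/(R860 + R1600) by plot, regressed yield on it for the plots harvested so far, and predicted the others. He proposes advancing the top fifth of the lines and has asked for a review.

The shortlist is premature, because the log omits which leaf face was scanned. Lower faces reflect more near-infrared and less around 1600 nm, so lines sampled mostly from beneath get undeservedly wet scores, which carry into predicted yield. The strong water bands actually favor the upper face, suggesting that structure or dry matter drives the gap. Averaging cannot remove a crew member's consistent habit.

Using the saved spectra, fit the PROSPECT model for equivalent water thickness, which appears free of face bias. Rebuild the regression, and flag lines whose selection changes.

If comparable green plants are available, scan both faces under both water regimes. Test each predictor for face, regime and their interaction, with leaf as the pairing unit, and check some leaves against (fresh mass − dry mass)/area. This matters because support for these patterns is limited. Do not subtract a universal offset, since the gap can vary with irrigation.

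Next season, build separate yield models for each face and compare them on withheld lines. Lower-face spectra may predict better despite their wetter readings, and canopy spectra may beat either.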